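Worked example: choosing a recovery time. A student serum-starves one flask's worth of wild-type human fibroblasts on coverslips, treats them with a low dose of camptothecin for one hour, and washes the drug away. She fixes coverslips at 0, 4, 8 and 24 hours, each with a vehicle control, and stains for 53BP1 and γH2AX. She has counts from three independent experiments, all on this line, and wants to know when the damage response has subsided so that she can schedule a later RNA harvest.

Counting foci is the right approach here. For each experiment and time, subtract the mean foci per nucleus in vehicle-treated cells from the mean in drug-treated cells. Divide that excess by the excess at washout, and plot the fraction against time for each marker. Keep imaging thresholds fixed, score dying cells separately, and treat the experiment as the replicate. Choose the earliest time at which both markers are consistently near background, extending the series if necessary.

More care is needed when foci are used to rank different genotypes for repair. Foci show the signaling around double-strand breaks, and a mutant can lose both markers while its DNA remains broken. It may then look better than a line with fewer breaks, so such rankings require a physical assay, such as the neutral comet, on every line.

This student's coverslips all carry the same wild-type line, so no difference between genotypes can distort her comparison. She can proceed with the counts she has and report them as a time course of foci clearance.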